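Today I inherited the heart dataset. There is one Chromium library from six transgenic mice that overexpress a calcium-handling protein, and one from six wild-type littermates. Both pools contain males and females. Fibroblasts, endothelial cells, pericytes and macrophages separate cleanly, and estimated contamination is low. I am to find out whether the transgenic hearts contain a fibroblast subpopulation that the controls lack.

Most people would pull out the fibroblasts straight away and filter the customary mitochondrial, ribosomal, sex and dissociation genes. But genotype and library coincide here, so anything peculiar to one library will look like a phenotype. Cmss1 and Cdk8 escape those filters and can run high in every cell type of a library, even with little contamination. My plan has six steps.

First, I extend the customary list with Cmss1, Cdk8, Gm42418 and Malat1, confirming the symbols in our annotation. I also consider the overexpressed gene and any pseudogenes, which could sort cells by genotype alone.

Second, and most important, I compare libraries inside each of the four cell types before subsetting. I flag genes whose log2 fold change is above 1 in all four, or below -1 in all four. With fibroblasts alone, I could never see that a shift was shared.

Third, I read through the hits. A handful with no common function join the list. An organized response, such as interferon signaling, stays in the analysis.

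Fourth, I subset the fibroblasts, find 3,000 variable genes, subtract my list and retain the top 2,000 for scaling and PCA. The count matrix stays intact.

Fifth, I cluster with and without the exclusions and inspect loadings, markers and each cluster's library makeup. A believable state keeps a coherent set of markers. The listed genes remain suspect in differential expression too.

Sixth, I assign sex from Xist and Y-linked counts and check that any genotype-specific cluster includes both. A single-sex cluster from one library, with Cdkn1a and Fkbp5 recurring in another cell type, might reflect one stressed mouse. If I remove it, I will say so.

Support for the named genes is observational, and step two will show whether they shift here. Excluding them costs little, though only replicate libraries can firmly distinguish genotype from batch.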